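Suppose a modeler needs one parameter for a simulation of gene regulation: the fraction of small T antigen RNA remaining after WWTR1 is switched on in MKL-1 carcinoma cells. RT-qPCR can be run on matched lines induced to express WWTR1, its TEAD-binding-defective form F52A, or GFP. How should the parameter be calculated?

Let B be the transcript level with induced GFP. Wild type multiplies it by w and F52A by m, so the three measurements are B, wB and mB.

Dividing wild type by mutant gives w/m, which equals the desired fraction only if m is 1. But F52A raises T antigen transcripts in MKL-1. With m above 1, that ratio leaves too little RNA and overstates repression.

Dividing each by B recovers w and m separately. Use m to judge TEAD dependence, and enter w, wild type over induced GFP, in the model.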